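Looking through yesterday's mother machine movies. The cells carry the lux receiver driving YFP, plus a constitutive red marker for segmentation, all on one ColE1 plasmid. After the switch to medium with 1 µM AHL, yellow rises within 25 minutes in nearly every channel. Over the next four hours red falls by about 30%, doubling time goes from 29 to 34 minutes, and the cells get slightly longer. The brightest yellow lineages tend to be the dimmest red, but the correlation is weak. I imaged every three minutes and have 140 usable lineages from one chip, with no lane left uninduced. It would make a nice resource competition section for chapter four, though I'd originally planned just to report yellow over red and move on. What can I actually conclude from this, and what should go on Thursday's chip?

You can conclude that yellow rises rapidly after the switch, followed by lower red and slower growth. Resource competition is plausible, but without an uninduced lane you can't separate it from photobleaching, phototoxicity or an effect of the medium switch. Also look up the red marker's promoter, since LuxR with AHL can repress J23101, J23102 and J23104, though that wouldn't explain the slower growth. Slower growth alone would tend to raise a stable protein's concentration, so the fall suggests reduced synthesis or bleaching. The weak correlation says little, since shared plasmid copy number pushes the colours together. Report them separately, because a 30% fall in red inflates yellow over red by about 43%.

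On Thursday, run the receiver with 1 µM AHL, with solvent only, and at an intermediate dose, perhaps 10 nM. If you have one, add an induced strain with LuxR and red but no YFP. In every lane, image some positions every three minutes and others every twelve, keeping phase contrast frequent if you can track with it. Record two hours of baseline, four of induction and two or three of washout.

Competition predicts a dose-dependent, reversible drop in red production regardless of exposure. So does promoter repression, but that should persist without YFP and disappear with red driven by PlacIQ. Light damage follows imaging frequency, while a medium effect appears in the solvent lane at both frequencies.

Before then, check yesterday's preinduction frames for declining red. If competition holds up, repeat on two more chips and check plasmid copy number by qPCR before writing the section.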